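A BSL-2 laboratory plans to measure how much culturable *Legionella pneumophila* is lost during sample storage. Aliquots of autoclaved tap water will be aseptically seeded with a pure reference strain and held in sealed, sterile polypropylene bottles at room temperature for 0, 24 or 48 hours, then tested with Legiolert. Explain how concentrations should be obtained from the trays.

**Model answer**

Legiolert infers identity from a single response, browning or turbidity. Any such test overcounts when something else in the sample gives that response. In plumbing, other bacteria can repeatedly saturate one port's trays even though another port gives true positives, so wells from every tray need independent confirmation. In a storage experiment, such bacteria could conceal a real decline.

This requires a second living organism, however. Here the water and bottles are sterile and the inoculum is pure, so only *L. pneumophila* is available to grow.

The trays should therefore be read directly. Incubate as instructed, count the positive large and small wells, look up the most probable number, and apply any dilution factor. Express each storage result relative to time zero.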